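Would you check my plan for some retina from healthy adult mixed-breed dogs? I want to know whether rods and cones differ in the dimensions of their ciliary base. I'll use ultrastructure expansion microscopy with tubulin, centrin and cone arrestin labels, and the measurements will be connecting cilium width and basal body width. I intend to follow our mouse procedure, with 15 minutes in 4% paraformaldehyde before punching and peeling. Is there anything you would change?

Your plan is fine as written. That short fixation becomes a problem in adult dogs when the work depends on outer segments, which come out of expansion severely damaged and unevenly swollen. For such a project, you would fix the eyecup for 3 hours in 4% paraformaldehyde and 24 hours in 2% before dissecting it.

Your two measurements, though, are the widths of the connecting cilium and basal body. Both are comparable after brief and long fixation, and centrin sits in the same place relative to the axoneme with either. The extra day would bring no improvement in those numbers.

So fix for 15 minutes, cut your punches, peel the retina from the pigment epithelium and expand as you normally do. Identify cones with cone arrestin, measure widths at consistent positions, and correct for each gel's expansion factor. Summarize rods and cones within each dog before comparing them. Misshapen outer segments in the images are expected and are no reason to discard the widths. Go ahead with your mouse procedure.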